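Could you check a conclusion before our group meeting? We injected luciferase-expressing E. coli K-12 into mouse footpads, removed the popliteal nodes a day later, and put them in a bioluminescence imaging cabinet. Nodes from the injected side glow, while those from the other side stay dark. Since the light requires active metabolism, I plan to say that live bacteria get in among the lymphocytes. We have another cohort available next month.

The cabinet sums light from the whole specimen, so bacteria lodged on the capsule or in attached lymphatics can make an uninvaded node glow. Split your next cohort between culture and histology. Leave neighboring tissue on the histology nodes, section at several depths, and stain for E. coli, B220 and CD3. Scan each section completely, including its edges. Count intact rods, ignoring stained debris, in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Your conclusion is supported if cultures grow and rods lie within those lymphocyte zones.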